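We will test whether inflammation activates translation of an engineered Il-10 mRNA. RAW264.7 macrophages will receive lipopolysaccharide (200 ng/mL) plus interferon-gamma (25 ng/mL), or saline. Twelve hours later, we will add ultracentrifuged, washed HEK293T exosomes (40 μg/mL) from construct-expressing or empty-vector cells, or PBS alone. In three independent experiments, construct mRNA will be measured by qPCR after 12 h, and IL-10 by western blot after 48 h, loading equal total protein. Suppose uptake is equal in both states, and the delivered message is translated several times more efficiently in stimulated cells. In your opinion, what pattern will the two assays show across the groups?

Exosomes deliver a finite supply of message to recipient cells. Construct-specific qPCR measures how much is present, regardless of how actively ribosomes use it, while the western blot reflects the protein made. A change in translation therefore appears as a change in protein per unit of mRNA.

HEK293T vesicles also carry proteins from a transformed line, which might affect macrophage growth or survival. To distort this comparison, that effect would have to be large and specific to the construct-bearing vesicles. Here, empty-vector vesicles come from the same line and are given at the same dose in both activation states. Equal protein loading compensates for differences in cell number, and the PBS groups reveal any effect of the carrier itself. It is not a credible source of a several-fold difference.

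At 12 h, I expect construct mRNA to be readily detectable, at similar levels, in stimulated and resting cells given construct exosomes. All empty-vector and PBS groups should be at assay background.

At 48 h, the strongest IL-10 band should come from stimulated cells given construct exosomes. Resting cells given the same exosomes should show a weak band, and resting controls little or none. Stimulated empty-vector and PBS groups may show some endogenous IL-10, since lipopolysaccharide induces it, although interferon-gamma restrains that response. These two controls should resemble each other.

The increase over the matching empty-vector control should thus be roughly several times larger in stimulated than in resting cells, although secretion and turnover mean that band intensity will not reproduce the translation ratio exactly. Similar construct mRNA with more construct-dependent protein is the pattern that supports inflammation-activated translation.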